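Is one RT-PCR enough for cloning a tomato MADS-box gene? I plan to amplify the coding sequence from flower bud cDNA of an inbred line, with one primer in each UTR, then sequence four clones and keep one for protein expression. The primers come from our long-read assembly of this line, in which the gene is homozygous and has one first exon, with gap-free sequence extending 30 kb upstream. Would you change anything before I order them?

**Best answer:** Order that one pair and go ahead as planned.

The choice of forward primer can matter when a gene has more than one version of its first exon. At PEP1 in the Arabis alpina accession Dor, two tandem copies of exon 1 splice onto the same downstream exons, and swapping the 5′ UTR primer reverses which coding sequence dominates the clones. That happens even though Dor is inbred, which is why an unsequenced locus deserves a separate reaction with a second forward primer.

Your assembly already answers the question that reaction would ask. It comes from the line you are cloning from, covers the upstream region, and shows a homozygous gene with a single first exon. There is no second copy or allele for your primer to favour.

Amplify with a proofreading polymerase, clone the product, and read your four inserts in both directions. Align them with the assembly to check the splice junctions and catch copying errors. Then take a clone with an intact reading frame that matches the genomic exons into your expression vector.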